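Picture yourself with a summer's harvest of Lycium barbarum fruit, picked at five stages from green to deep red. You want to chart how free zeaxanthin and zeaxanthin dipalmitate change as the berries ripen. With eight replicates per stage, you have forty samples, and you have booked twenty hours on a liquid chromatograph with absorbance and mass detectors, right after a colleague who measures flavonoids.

Set the autosampler to 20 °C, and look at the setting yourself, because your colleague may have left it cold. I know you've been taught to chill carotenoids. But at 10 °C, this diester's signal can drop by about half within six hours, enough to distort your whole ripening curve. It probably crystallizes, even with a good solvent in the mixture. That's an inference, and the rate is only a guide, so we'll build in a check.

What protects against oxidation, then? Butylated hydroxytoluene does, at 0.1–0.2%. Put it in your 2:1 ethanol:hexane, and extract about 80 milligrams of fresh fruit per milliliter. Add water and hexane to split the phases, extract again with hexane, and blow the pooled hexane down under nitrogen. Store that residue dry at minus twenty.

When the instrument is ready, dissolve it in one volume of methyl tert-butyl ether, or MTBE, follow with two of ethanol, and filter. Start at 0.9 milliliters altogether per 50 milligrams of fruit. Red berries may overload the detector, so inject those diluted tenfold as well.

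Here's the check, and you'll need to book extra time for it. Put in your most concentrated extract and inject it straight away, then hourly for twenty hours. Regress each compound's area on time. Drift, in percent per hour, equals 100 times slope over intercept.

Suppose the diester sinks while free zeaxanthin holds. Does its absorbance at 450 nanometers sink too? Then ionization is an unlikely culprit. Bring the vial to room temperature, mix, and reinject. A restored peak supports precipitation, so go warmer, dilute, or add whatever MTBE your peak shape tolerates.

Finally, with drift gone, measure repeatability and give trend and scatter their own limits. Don't promise five percent, because these mass signals can scatter by twenty or so. And don't assume stability beyond a day.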